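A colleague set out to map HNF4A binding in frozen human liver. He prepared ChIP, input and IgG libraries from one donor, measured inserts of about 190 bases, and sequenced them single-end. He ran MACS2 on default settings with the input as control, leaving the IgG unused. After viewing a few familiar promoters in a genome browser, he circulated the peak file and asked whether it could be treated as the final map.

The file is not final until the input has been tested. Without a control, MACS2 estimates local background from the surrounding 10 kb of the ChIP. With one, it relies on the control's reads, and a sparse or uneven library can understate the background enough to multiply the peak count. Familiar promoters would look good either way. He should proceed as follows.

1. Set `--nomodel --extsize 190` throughout. An automatic fragment estimate that is far too short can also inflate the count severalfold.

2. Call peaks at `-q 0.05` with input, with IgG, and without `-c`, changing nothing else. Subtract blacklisted regions from all three lists.

3. Count the peaks and their overlaps. A control that yields several times the no-control total is suspect.

4. Rerun at `-q 0.01`, and with both `-g 2.45e9` and `-g 2.7e9`. Big shifts mean that many calls sit near the threshold.

5. Separate the shared peaks from those unique to each run. For every group, compare summit coverage with flanking ChIP coverage, and compare HNF4A motif frequency with that in matched random regions. This step deserves the most care, because strong shared sites can carry a noisy list through pooled quality checks.

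6. Keep a control if it chiefly removes artifacts or adds distinct, motif-rich peaks. If the controls chiefly add flat, motif-poor ones, adopt the no-control list and discard sites with an obvious matching control pileup.

7. Before annotation, verify that established targets such as APOC3 survive, and report the counts from all runs. Process any later donors in the same way.

The evidence behind this advice comes from a single factor in liver, and the disputed peaks were not validated experimentally. His input may prove sound, and these runs will let him judge.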